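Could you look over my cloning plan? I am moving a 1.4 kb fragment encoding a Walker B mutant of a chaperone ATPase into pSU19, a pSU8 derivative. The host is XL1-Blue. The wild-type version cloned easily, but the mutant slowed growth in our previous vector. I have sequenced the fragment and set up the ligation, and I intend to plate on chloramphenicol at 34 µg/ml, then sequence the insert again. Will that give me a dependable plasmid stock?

What stands out is a burdensome gene on a Tn9-derived cat vector in XL1-Blue, whose Tn10 supplies IS10. Ordinary chloramphenicol doses can select plasmids with IS10 just upstream of cat, probably because it boosts resistance in struggling cells. Your insert would still sequence perfectly, although the backbone had gained 1.3 kb. The wild type offers no assurance, since one substitution can change susceptibility.

Most importantly, use about 10 µg/ml on the transformation plates and in every later broth. Check that untransformed cells are suppressed, and raise the dose only as needed. Keep passages few and save your first miniprep.

Next, release the insert with enzymes that do not cut IS10, and size both fragments. A backbone near 3.6 kb instead of 2.3 kb suggests insertion, while both bands indicate a mixture. Confirm by amplifying and sequencing across the cat promoter, looking for IS10 between 9 bp repeats. Replace an affected clone with a clean one grown at the low dose.

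Evidence on dosing is thin, and mild selection only reduces the risk, so digest the final stock too.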